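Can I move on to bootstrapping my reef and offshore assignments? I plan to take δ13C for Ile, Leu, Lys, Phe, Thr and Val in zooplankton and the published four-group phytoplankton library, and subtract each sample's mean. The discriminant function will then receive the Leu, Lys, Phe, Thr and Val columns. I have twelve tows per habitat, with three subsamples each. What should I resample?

Best answer: A model receiving fewer columns than were published invites a question, because resampling can't restore a distinction lost with a discarded variable. With only your final five measured, cultured diatoms and prasinophytes overlap and the habitat contrast can disappear. Isoleucine matters to that pair in a way that Lys does not.

That failure requires information to be lost, and you lose none. You centre over all six first, so the values sum to zero and centred Ile is exactly minus the sum of the other five. Your model therefore contains the full fingerprint.

Go ahead with those columns. Resample whole tows within each habitat, keeping their three subsamples together, and report intervals for the share of samples resembling each source.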